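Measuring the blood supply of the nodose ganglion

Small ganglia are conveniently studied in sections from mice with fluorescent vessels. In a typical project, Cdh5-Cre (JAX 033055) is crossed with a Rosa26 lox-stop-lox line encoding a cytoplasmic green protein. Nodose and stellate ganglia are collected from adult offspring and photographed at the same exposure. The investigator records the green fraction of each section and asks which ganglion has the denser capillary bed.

Green area will exaggerate the vascularity of the nodose ganglion. Besides endothelium, this driver recombines in nearly all sensory neurons of the nodose and lumbar dorsal root ganglia, whereas the sympathetic neurons of the stellate remain negative. The error therefore favors one side of the comparison. Its likely source is a short period of embryonic promoter activity, which removes the stop cassette for good.

To compare the tissues fairly, stain both for an endothelial marker such as CD31. Accept only stained, tubular structures as vessels, and divide their area by ganglion area. Fine green fibers lacking the marker may be axons.

The neuronal pattern has been documented in few animals and with one allele, so verify each new cross. Add NeuN staining to nodose, stellate and dorsal root sections from several untreated adults, and score the percentage of green neurons separately for each. Vessels should fluoresce, and reporter-negative littermates reveal autofluorescence.

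Tie2-Cre (JAX 008863) supplies an endothelial comparison that leaves dorsal root neurons unlabeled. It also marks blood lineages, and its nodose pattern needs checking.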